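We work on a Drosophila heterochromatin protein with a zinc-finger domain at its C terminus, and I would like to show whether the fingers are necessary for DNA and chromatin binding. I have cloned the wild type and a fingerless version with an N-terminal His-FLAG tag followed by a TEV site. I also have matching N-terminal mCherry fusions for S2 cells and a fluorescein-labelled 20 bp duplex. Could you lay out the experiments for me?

The most valuable thing you can do is use that TEV site on both proteins. A tag may cover a secondary DNA-binding patch that the wild type can do without but the fingerless protein cannot. You would then credit the fingers with a loss partly caused by the tag, and testing the tagged wild type would never reveal it.

1. Predict DNA-binding residues along the entire chain, ends included, and keep tags clear of likely patches in any new constructs.
2. Split each preparation. Leave half tagged, digest the rest, and remove the free tag, TEV and uncut protein. If digestion fails, make C-terminally tagged versions of both for comparison.
3. Add 40 and 60 bp duplexes with the same GC content as your 20 bp probe. Titrate all four samples against about 1 nM of each in one buffer. Longer DNA accommodates extra contacts and helps expose dye effects, so it may change which protein binds better.
4. Calculate R = KD(fingerless)/KD(wild type) for every condition, then R(tagged)/R(untagged) at each length. A value that differs from one by more than replicate error means the tag changes the deletion's effect. In that case, rely on the untagged proteins.
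5. In S2 cells, compare chromatin binding of both proteins with mCherry at each end in turn, or detect untagged versions with an antibody. Similar expression and nuclear localization do not rule out interference.
6. Check oligomeric state, for example by SEC-MALS, because the deletion could also disrupt self-association.

Describe the fingers as necessary only if binding is lost whatever the tagging and probe length. If it is reduced, say they contribute. Should you manage only one arrangement, confine the claim to that fusion and acknowledge possible tag interference. This artefact can occur, but its frequency is unknown, and step 4 tests it for your protein.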